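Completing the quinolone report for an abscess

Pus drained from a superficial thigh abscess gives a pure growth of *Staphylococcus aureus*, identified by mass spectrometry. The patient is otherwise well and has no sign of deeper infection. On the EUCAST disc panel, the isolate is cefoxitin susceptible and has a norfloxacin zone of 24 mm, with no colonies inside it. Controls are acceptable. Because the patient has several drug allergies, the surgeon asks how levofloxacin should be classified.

A passing norfloxacin screen can mislead when a species normally gives very large zones. Limited evidence points to this in *Staphylococcus pettenkoferi*, where about 36 mm is usual and levofloxacin-resistant isolates may still give 22–25 mm. In that species, a reading of 24 mm would call for a levofloxacin minimum inhibitory concentration (MIC).

This isolate, however, is *S. aureus*. The screen is well validated for it, and 24 mm is an ordinary diameter. The routine procedure applies.

1. Check that the identification is to species level, since this decides how much the zone can be trusted. Here a pure culture has been identified by mass spectrometry.
2. Check that the test is technically sound. The controls are acceptable, and the zone contains no colonies to suggest a mixed or resistant population.
3. Compare the diameter with the screening cutoff of 17 mm. A zone of 24 mm passes, so the screen is negative for fluoroquinolone resistance.
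4. Ask whether anything else favours direct testing. An MIC is worth considering when levofloxacin is intended for bloodstream or bone infection. It is also useful when an isolate fails the screen and the drug is still needed, because resistance can affect norfloxacin alone. Neither circumstance is present.
5. Report levofloxacin as "susceptible, increased exposure" (I). Explain to the surgeon that this means the drug is expected to work with the higher dosing regimen. Under EUCAST version 15, the I category covers MICs above 0.001 up to 1 mg/L, so it is the normal result for staphylococci without acquired resistance.

The report can be released the same day. Holding it for an MIC, a second method or sequencing would add delay with little prospect of changing the answer. Applying another species' expected zone size to *S. aureus* would merely send normal isolates for needless testing.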